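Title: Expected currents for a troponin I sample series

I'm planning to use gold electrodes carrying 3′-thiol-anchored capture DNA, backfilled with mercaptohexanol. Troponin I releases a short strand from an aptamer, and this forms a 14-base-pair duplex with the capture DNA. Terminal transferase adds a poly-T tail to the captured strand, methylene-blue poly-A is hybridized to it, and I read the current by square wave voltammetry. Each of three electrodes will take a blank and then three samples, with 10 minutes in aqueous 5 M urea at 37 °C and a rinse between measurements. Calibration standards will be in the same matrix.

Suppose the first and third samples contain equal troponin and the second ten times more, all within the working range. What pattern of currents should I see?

Troponin remains with the aptamer and is washed away, while a fraction of the released strand is captured. Matrix-matched standards account for that incomplete transfer. The captured strand is then tailed, and the tail holds the methylene-blue poly-A that produces the current.

One possible leak is tailing of the capture DNA itself, which would leave permanent label-binding sites and raise later readings. Its 3′ end is occupied by the thiol linker, however, so terminal transferase has no free hydroxyl to extend there. The tail belongs to the removable strand.

Carryover could also arise from incomplete stripping, since retaining a tenth of the second sample's strands could roughly double the third sample's loading. However long the tail grows, the assembly is anchored by only 14 base pairs. In 5 M urea without added salt at 37 °C, that duplex should melt well within 10 minutes, and the rinse removes strand, tail and label together. The gold-bound probes should largely survive these few mild cycles.

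Each electrode should therefore show a low blank, a higher first peak, a distinctly larger second peak and a third peak close to the first. The second need not be ten times larger, because the ratio follows the calibration curve.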